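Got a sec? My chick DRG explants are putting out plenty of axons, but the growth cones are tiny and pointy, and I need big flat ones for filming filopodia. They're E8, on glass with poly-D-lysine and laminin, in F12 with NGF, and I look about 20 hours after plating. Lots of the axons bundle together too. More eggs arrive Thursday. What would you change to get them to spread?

I'd cut the laminin first. On plenty of laminin, DRG axons grow fast with small, streamlined tips, whereas on polylysine they slow down and spread. On Thursday, compare your usual coat with 1 and 5 µg/ml laminin and with poly-D-lysine alone. Expect shorter axons at the low end, and pick the lowest dose that still gives usable outgrowth.

The bundling also makes me suspect the underlying coat, since axons stick to each other when the surface is less attractive. Acid wash the glass overnight in 1 M HCl, rinse well, and coat overnight with 0.1 to 0.5 mg/ml poly-D-lysine in borate buffer at pH 8.5. Wash at least three times in water, add laminin for two hours at 37°C, and don't let it dry. Start on Tuesday so it's ready. If your usual laminin dose works on this glass, the coating was the problem.

Look earlier too, at around 8 to 14 hours, before later axons have tracked along the pioneers. Cut each ganglion into three or four pieces, plate in just enough medium to keep them covered without floating, and film isolated tips at the edge of the halo. If they still bundle, dissociate with trypsin for about 15 minutes, plate sparsely, and image 4 to 8 hours later.

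If the tips remain small, try an NGF pulse. Grow overnight in about 10 ng/ml, withdraw it for two to three hours, then add back 50 ng/ml on the microscope. This usually brings out lamellae and filopodia within minutes, and you can try it on your current cultures. It does mean you're filming stimulated behavior, so keep the timing consistent.

Finally, check a dish straight from the incubator. F12 goes alkaline quickly in room air, and that or cooling can shrink good growth cones. Film at 37°C with CO2 or in HEPES-buffered, low-bicarbonate medium, keep the light low, and give them 20 minutes to settle.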